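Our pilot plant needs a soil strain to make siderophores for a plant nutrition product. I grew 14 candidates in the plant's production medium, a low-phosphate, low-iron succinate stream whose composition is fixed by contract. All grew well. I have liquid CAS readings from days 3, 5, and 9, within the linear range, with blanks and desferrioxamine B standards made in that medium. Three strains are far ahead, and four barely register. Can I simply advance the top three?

Yes, advance those three. A ranking on one carbon source misleads when the aim is to find what strains can produce under suitable conditions. A poor performer on succinate may excel on glucose, or the reverse, and reduced phosphate can hold back yield. That kind of search needs parallel media.

Your contract fixes the medium, however, and you screened in exactly that medium. A strain that excels only on glucose or with extra phosphate would be of no use to this plant, so those extra cultures would not change your choice.

Work up the data in the ordinary way. For each stable reading at 630 nm, calculate (blank − sample)/blank, convert it with your desferrioxamine B curve, and multiply by any dilution factor. Your matched blanks and standards account for the medium's background. Compare the strains at their best sampling day, and note that day for harvest planning.

The values are semiquantitative, so regard the leaders as tied if they are close. Record the bottom four as low producers on this feedstock.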